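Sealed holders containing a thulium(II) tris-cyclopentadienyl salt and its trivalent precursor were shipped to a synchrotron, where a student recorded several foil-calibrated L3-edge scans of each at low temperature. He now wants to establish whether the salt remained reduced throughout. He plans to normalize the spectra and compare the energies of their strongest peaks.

The metal is thulium, so the added electron enters 4f, giving 4f¹³5d⁰. A compact 4f electron screens the 2p core strongly and lowers the absorption peak by 7–8 eV. Oxidized material must therefore appear as a separate peak that far above the divalent one, and his plan is sound. Checking the second derivative for a vanished shoulder is useful for 4fⁿ5d¹ ions, whose peaks barely move, but Tm(II) keeps that shoulder. He should simply overlay the scans and check whether a peak appears or grows at the precursor's energy.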